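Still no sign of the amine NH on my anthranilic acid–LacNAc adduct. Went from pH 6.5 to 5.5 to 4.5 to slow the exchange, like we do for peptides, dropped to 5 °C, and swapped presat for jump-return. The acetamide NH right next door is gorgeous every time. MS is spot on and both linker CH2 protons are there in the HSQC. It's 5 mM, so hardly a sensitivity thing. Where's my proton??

It's most likely exchanging with water, and lowering the pH made that worse. An arylamine protonates far more readily than an amide, so its exchange minimum lies at much higher pH.

- Try pH 9 to 9.5, keeping 5 °C and jump-return. The neighboring acetamide can stay visible there, despite what peptide exchange rates suggest. The best pH depends on the compound and buffer, so take 1Ds from 7.5 to about 10, in smaller steps above 8.5, and settle where the weaker of the two NH signals is best.
- Use little or no buffer, since phosphate, Tris and leftover ammonium can catalyze exchange.
- Set the excitation maximum near 7.5 to 8 ppm, and run a short TOCSY to find the NH from the linker CH2, in case it's under the aromatics.

An extra splitting on that CH2 also tells you exchange has slowed. If you're after conformation, check that the HSQC shifts still match those at pH 6.5. If nothing appears, desalt, lyophilize from neutral solution and use dry DMSO-d6, which should reveal the NH but may change the conformation.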